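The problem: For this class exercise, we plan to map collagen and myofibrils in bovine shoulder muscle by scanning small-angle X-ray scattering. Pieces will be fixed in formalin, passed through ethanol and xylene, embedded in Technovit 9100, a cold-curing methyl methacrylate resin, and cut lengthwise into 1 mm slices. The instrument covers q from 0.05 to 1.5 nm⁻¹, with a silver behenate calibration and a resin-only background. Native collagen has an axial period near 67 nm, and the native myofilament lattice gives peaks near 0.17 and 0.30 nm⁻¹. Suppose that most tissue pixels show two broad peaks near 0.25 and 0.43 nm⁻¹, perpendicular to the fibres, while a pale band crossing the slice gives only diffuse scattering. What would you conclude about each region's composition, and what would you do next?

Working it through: The two peaks are in the wrong places for native muscle, so could they be something else? Their ratio is 1.72, almost exactly the square root of three expected from a hexagonal lattice, and they lie perpendicular to the fibres. Collagen's axial orders would lie along its fibrils, at multiples of about 0.094 nm⁻¹. Resin would not give oriented peaks, and silver behenate makes such a large calibration error implausible. Both spacings are about 30 percent smaller than native, which fits a myofilament lattice shrunk by dehydration.

Now, it is tempting to say that the pale band has no collagen because it has no 67 nm reflections. Those reflections are dependable in wet tissue, where regularly repeating gap and overlap zones contrast against water. Here the water has been replaced by polymer. From general knowledge of these materials, its electron density is much closer to that of protein, so filling the gaps should weaken the signal. Solvents and polymerisation may also disturb the axial order, and the shrunken muscle shows how much processing has altered this sample.

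Wouldn't the myofilament peaks vanish too, then? They need not, because they come from the sideways packing of whole filaments, which can persist when a subtler modulation along a fibril is lost. They cannot serve as a positive control for collagen. The q range is no explanation, since it includes many collagen orders, and subtracting resin cannot restore lost contrast.

Could the band simply be fat, extracted by xylene and replaced by resin? Yes, that would also be pale and scatter diffusely. But shoulder muscle is rich in connective tissue sheets, and nothing described shows that this preparation can reveal collagen anywhere.

I would confidently assign most pixels to shrunken myofibrils and label the band unidentified, with collagenous tissue as my best guess. Before drawing a collagen map, cut a thin section from the scanned slice, remove the resin and stain it with picrosirius red. Dense red fibres would identify collagen that the scan missed, whereas empty cell outlines would indicate fat.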